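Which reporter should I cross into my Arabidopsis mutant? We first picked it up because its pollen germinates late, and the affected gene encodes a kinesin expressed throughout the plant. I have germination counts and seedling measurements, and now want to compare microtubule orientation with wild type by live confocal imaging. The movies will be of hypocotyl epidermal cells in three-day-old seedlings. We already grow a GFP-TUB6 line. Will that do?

**Best answer:** Yes, use GFP-TUB6. Marker choice would be a problem inside Arabidopsis pollen grains, where tagged tubulins stay largely diffuse and a LAT52-driven MAP4 microtubule-binding domain is the better reporter. You are imaging hypocotyl epidermis, however, and tagged tubulin labels microtubules well in these somatic cells. Make the cross, select mutant and wild-type siblings homozygous for the reporter, and compare the same hypocotyl region with identical settings. Experience with markers varies between labs, so check that your wild-type seedlings show clear cortical filaments, then measure orientation as usual.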